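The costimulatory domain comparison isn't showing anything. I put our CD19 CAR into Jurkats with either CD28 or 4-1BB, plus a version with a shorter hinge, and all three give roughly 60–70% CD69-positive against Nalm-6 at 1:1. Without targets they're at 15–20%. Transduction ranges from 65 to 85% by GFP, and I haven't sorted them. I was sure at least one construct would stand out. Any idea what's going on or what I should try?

Most likely all three CARs work and the assay can't separate them. CD69 mainly reports CD3 zeta signalling, which they share, and 60 to 70% positive is close to every transduced cell responding. I'd work through these in order:

1. Check for saturation by reanalysing your existing files within a matched GFP gate, comparing CD69 intensity as well as percentage. If nearly all GFP-positive cells respond, you've hit the ceiling.
2. Weaken the stimulus. Hold Jurkats at 50,000 per well and titrate Nalm-6 from 1:1 down to one target per 32 Jurkats, reading at 4 to 6 hours and at 24. CD69 builds to a plateau, so the early reading may separate constructs that look equal overnight. Include untransduced Jurkats and CD19-negative targets. CD19-low targets are better still, since hinge and domain differences often emerge at low antigen density.
3. Stain for surface CAR, because GFP doesn't guarantee equal expression. Sort to matched levels before comparing supernatants.
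4. Add a readout that reflects costimulation. CD28 usually gives more IL-2 at 24 hours, while an NF-kB reporter is useful for 4-1BB.

Your 15 to 20% background could be tonic signalling, which you can confirm if it's concentrated in the GFP-positive cells in your no-target wells.

If the curves still overlap, move to primary T cells from two or three donors and rechallenge every three days for two weeks. The main CD28 versus 4-1BB differences are in expansion and persistence, which Jurkats model poorly.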